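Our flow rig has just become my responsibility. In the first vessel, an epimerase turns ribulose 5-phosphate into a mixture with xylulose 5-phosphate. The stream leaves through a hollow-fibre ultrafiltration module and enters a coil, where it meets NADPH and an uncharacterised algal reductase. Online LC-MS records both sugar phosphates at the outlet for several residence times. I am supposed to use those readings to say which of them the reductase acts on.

The diagram shows two separate reactions, but I have no proof that epimerisation stops at the fibres. If a little epimerase reaches the coil, reducing one isomer will draw the other down too, and both outlet signals will fall. I only know of evidence for such leakage in a sugar-nucleotide system, so I will check this rig directly.

I will collect permeate, add fresh ribulose 5-phosphate, and hold it at coil temperature for the longest residence time, beside the same compound in clean buffer. Permeate already at equilibrium would hide the activity. If extra xylulose 5-phosphate appears only in the permeate, I will fit a protein capture cartridge, confirm sugar recovery and test again.

Then I need to monitor the reduced products, especially at short residence times. They share a mass, so I must separate them chromatographically. Finding just one while both feeds decline would suggest interconversion. Finally, I will bypass the first vessel with clean tubing, feed each pure isomer, and balance product against sugar and NADPH consumption, with and without reductase. Those runs will decide my assignment.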